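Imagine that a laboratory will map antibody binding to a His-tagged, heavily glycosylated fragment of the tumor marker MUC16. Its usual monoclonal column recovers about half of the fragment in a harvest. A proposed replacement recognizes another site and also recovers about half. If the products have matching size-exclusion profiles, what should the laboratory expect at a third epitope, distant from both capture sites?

Begin with the harvest as a mixture of molecular forms. Let form i make up a fraction p(i), be recovered with probability c(i), and give a signal b(i) with the test antibody.

1. The harvest's mean signal is B = Σ p(i)b(i).
2. The column's recovery is R = Σ p(i)c(i).
3. Form i therefore makes up p(i)c(i)/R of the product.
4. If purification leaves each molecule unchanged, the product's signal is B′ = Σ p(i)c(i)b(i)/R.
5. Subtracting gives B′ − B = Cov(c,b)/R, where the covariance is taken over the harvest.

Distance between epitopes appears nowhere in this result. Binding rises if readily captured molecules bind the test antibody well, and falls if they bind it poorly. Equal yields settle nothing, because two columns can collect different halves. Equal size profiles don't measure the covariance either. If both columns recovered essentially everything undamaged, c would be near one for all forms and the shift would vanish.

The algebra doesn't identify a physical cause. Distant shifts are known in HIV-1 Env trimers, including preparations that look fully native by electron microscopy. Glycans may explain them, or a column may select or induce a long-lived conformation. An induced change would alter b itself, beyond what step 4 allows. For MUC16, the laboratory should expect a risk of unknown size and direction, and measure B′ for each column.

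To hold p constant, divide one small harvest between the columns. Match the elution and size exclusion. To compare signal per molecule, load equal amounts through the tag, then titrate the required antibodies and both column antibodies in replicated ELISAs. Confirm any gap using an independent harvest and surface plasmon resonance.

Where the whole panel agrees, let yield and cost decide. Otherwise, do all the mapping with the column that best retains the required epitopes.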